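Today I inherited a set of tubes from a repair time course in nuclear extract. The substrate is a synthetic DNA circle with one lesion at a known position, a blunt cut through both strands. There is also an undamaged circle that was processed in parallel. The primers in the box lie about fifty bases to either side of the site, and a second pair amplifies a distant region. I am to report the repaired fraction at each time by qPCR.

These signals arise because repair turns a poor template into a good one. Rejoined molecules have a continuous path between the test primers, while the distant amplicon counts molecules whether they have been repaired or not.

What could make an unrepaired molecule amplify? With thymine glycol, the backbone stays intact and polymerase sometimes copies through the damaged base. For that lesion I would use non-proofreading Taq and a primer covering the site and ending one nucleotide beyond it. My substrate is severed in both strands, however. Polymerase simply runs off the end, and there is no damaged base to read through. The flanking primers are right, so I will proceed as usual.

1. I will purify all samples in the same way, so that extract components do not inhibit amplification unevenly.
2. I will run a dilution series of undamaged DNA with both primer pairs. This checks for near-perfect doubling and establishes a usable input range.
3. I will amplify the time points in replicate alongside the processed undamaged control, a water blank and cut substrate that never saw extract. That last sample measures background, including any circles that escaped cutting.
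4. For each sample I will calculate ΔCt = Ct(test) − Ct(reference), which accounts for differences in recovery.
5. Subtracting the undamaged control's ΔCt gives ΔΔCt, and the apparent joined fraction is f = 2^(−ΔΔCt).
6. Taking b as the untreated cut substrate's f, I will plot (f − b)/(1 − b) against time.
7. I will check known mixtures of cut and intact DNA to make sure that I can distinguish the levels I am reporting.

I will describe the result as rejoining of recovered synthetic DNA. The assay counts junctions that retain both primer sites, so it does not establish that every junction is error-free or that chromosomal breaks are repaired at the same rate.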